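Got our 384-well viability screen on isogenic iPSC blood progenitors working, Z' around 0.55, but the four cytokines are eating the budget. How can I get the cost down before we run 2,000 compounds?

Titrate the cytokines first, since standard recipes are often well above what a short viability assay needs. A two- to fourfold saving is a reasonable target. I'd work in this order:

1. Check where they go. Screening two lines in duplicate takes about 28 plates, or 540 mL at 50 µL per well. At 50 ng/mL, that is only 27 µg of each factor, so producing the cells may be your bigger expense.

2. Run one titration plate per genotype. Wash the cells, then test each cytokine at full, half, quarter, one-eighth and zero strength with the others held constant, plus all four diluted together. Use eight wells per condition and your normal assay duration. If they're in your mix, TPO and FLT3L are likelier to be dispensable than SCF or IL-3.

3. Test the cheapest combination, since factors can cover for one another. Keep each at about twice the lowest concentration giving full growth in both lines, so that small potency changes don't matter. If yours is a KRAS mutant, dropping IL-3 may reverse which line grows better, as mutants can lag with it and lead in SCF plus FLT3L. That may not hold for your pair, so compare untreated counts with and without it.

4. Reduce the volume to 25 to 30 µL if you're above that, keeping cell density constant. Use humidified chambers to limit evaporation, and recover the dispenser's priming volume.

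5. Get bulk quotes for single lots of research-grade protein, including enough for hit confirmation. Titrate the new lot and freeze single-use aliquots with 0.1% BSA at -80°C.

6. Screen once at one concentration. If you want mutant-selective hits, screen only the mutant, which takes seven plates, then run dose responses on the best 50 or so in both lines, each normalised to its own vehicle control. Keep both lines throughout if selectivity in either direction matters.

Before committing, compare old and new conditions on two cell batches with a few reference inhibitors. Look for Z' of at least 0.5 and preserved IC50s and genotype differences, because cytokine levels can shift drug sensitivity. You have little margin at 0.55, so if it slips, restore the last factor you cut and rely on bulk pricing and fewer plates.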